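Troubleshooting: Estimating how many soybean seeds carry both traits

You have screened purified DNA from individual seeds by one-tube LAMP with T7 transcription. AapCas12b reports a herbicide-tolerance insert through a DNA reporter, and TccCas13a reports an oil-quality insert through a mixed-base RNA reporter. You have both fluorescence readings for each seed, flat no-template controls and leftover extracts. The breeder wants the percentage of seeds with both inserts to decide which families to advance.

Before counting double positives, run the complete mixture with abundant herbicide-tolerance target alone, and compare its RNA channel with a no-target reaction. Activated AapCas12b can cut mixed-base RNA reporters, so a seed with only that insert may appear to carry both. Your blanks cannot show this because Cas12b stays inactive in them. Some laboratories see this interference and others do not, so your own test decides.

If the RNA channel stays at baseline and your other controls pass, divide the double positives by the number of seeds validly tested.

If it rises, treat those seeds as unresolved for the oil trait. Confirm that the signal persists without Cas13a, then move the oil-quality target to HheCas13a with a poly(U) reporter, which AapCas12b spares. Give AapCas12b a poly(T) DNA reporter, and reserve TccCas13a for an internal control at most. HheCas13a sometimes gives no usable one-pot signal, so screen primers and guides first. Check no target, each target alone and both together, then retest the unresolved extracts and calculate the percentage.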